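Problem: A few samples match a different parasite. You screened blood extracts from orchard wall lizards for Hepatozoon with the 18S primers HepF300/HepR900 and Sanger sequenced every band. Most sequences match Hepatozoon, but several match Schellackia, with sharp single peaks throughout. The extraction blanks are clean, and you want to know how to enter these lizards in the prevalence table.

Such reads arise both from lizards with Schellackia alone and from lizards that also carry Hepatozoon. Although designed for Hepatozoon, these primers favor eimeriorinids such as Schellackia in mixed infections, so Hepatozoon may leave no mark on the chromatogram.

Enter "Schellackia present, Hepatozoon undetermined." Then retest with hemogregarine-specific primers, such as the HEMO pair, or melt-curve qPCR. Gamonts on a smear also establish hemogregarine infection, but only a negative independent molecular test justifies "not detected." The evidence for this bias is limited, and you can check it by amplifying known mixtures.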